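A model whose form is imposed passes its errors to whichever quantities remain adjustable.

In pooled gene-knockdown screens, log changes in strain abundance are often divided by generations grown, which presumes proportionality. If depletion levels off, possibly because counts hit a floor, a gene appears more important in the shorter screen, and does so in every replicate.

In NMR binding analysis, free and bound protein are commonly assigned one signal decay rate. Where the complex's signal fades faster, the calculation shrinks the bound fraction and inflates the dissociation constant. In each case, a faulty assumption emerges looking like a biological finding.

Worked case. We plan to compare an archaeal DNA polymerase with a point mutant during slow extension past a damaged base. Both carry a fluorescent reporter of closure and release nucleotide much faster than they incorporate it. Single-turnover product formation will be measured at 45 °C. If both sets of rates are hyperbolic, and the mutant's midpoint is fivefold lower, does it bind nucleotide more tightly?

The imposed form here is a single binding event that governs rate, corresponding to proportional depletion or a shared decay rate. The midpoint, like the gene score or bound fraction, receives whatever that form omits.

In mismatch extension by one polymerase, the midpoint can stand roughly four to thirteen times above the net Kd, possibly through activation by a second nucleotide. For the archaeal enzyme this is only a suspicion, but a mutation that merely removed such activation could pass for one that tightens binding.

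The result would establish a lower Km, which need not mean higher affinity even when chemistry is slow. Confirm that the reporter gives a usable signal, then titrate each enzyme on a dideoxy primer. Collect stopped-flow data with blocked and extendable primers, and fit them jointly with product formation. Claim tighter binding only if the mutant's net Kd is also lower.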